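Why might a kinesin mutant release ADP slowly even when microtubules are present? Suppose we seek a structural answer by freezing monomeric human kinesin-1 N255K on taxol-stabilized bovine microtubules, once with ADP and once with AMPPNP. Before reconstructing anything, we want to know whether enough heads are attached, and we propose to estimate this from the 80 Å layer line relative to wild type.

N255K's coat looks shaggy in ADP, hinting that its heads lack a common pose. Consider what that would do to the signal.

Let a fraction p of sites carry heads. Their scattered waves add at 80 Å with amplitude proportional to pD, where D falls from 1 toward 0 as their placement varies. Neglecting tubulin's small contribution, intensity scales as (pD)². One intensity therefore cannot separate occupancy from order.

A displaced head still contributes mass outside the wall, although smeared and fainter. So align segments from undisrupted microtubules and compare that region in equal-sized sums of mutant, wild-type and bare specimens, similarly imaged. N255K looks near wild type this way despite its weaker line. Low D is the probable explanation, but the comparison is qualitative and covers this mutant alone.

Test attachment independently by co-sedimentation in each sample's buffer and nucleotide, including a microtubule-free control. If the motor binds but density is low, revisit the grids. If density is near wild type, reconstruct at limited resolution and investigate the disorder.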